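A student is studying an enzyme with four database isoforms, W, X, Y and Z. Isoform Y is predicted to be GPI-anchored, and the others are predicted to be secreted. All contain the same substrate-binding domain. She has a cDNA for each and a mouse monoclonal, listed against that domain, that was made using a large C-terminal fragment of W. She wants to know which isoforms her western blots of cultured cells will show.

**Question 1. How should she make her initial prediction?**

She should compare each protein with the whole fragment used for immunization. This matters more than either label. "Made using W" hides the possibility that another name denotes the same protein, while the domain listing hides any spliced sequence included in the fragment.

She translates the cDNAs, matches old clone names to current database entries, and groups identical products. She then aligns them to the fragment and divides it into blocks according to which proteins share them. Suppose W and X are identical, Y shares the domain and the first part of W's tail, and Z shares only the domain. W and X should react, while Y and Z remain possibilities.

**Question 2. How can she settle the uncertain cases?**

She expresses tagged W, Y and Z separately and includes an empty-vector control. Each tag must survive processing, so for Y she tries a position just upstream of the anchor signal. She collects both lysate and medium, because anchored proteins can be released and secreted forms can be smaller after cleavage. Dilute medium may need concentrating.

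She incubates a single blot with the monoclonal and a rabbit anti-tag antibody, reading them in different fluorescence channels. Overlapping bands demonstrate recognition. Tag signal alone means the protein was made but went unrecognized. Another antibody known to bind a common domain confirms its identity.

**Question 3. What would it mean if W and Y reacted but Z did not?**

The likely epitope would be the block present in W and Y and absent from Z, namely the beginning of the tail. She could predict any further isoform by looking for that block. Proof would require deleting it or competing with a peptide, and binding that depends on folding or modification could mislead her. If all three reacted, she could narrow the site no further than their shared sequence.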